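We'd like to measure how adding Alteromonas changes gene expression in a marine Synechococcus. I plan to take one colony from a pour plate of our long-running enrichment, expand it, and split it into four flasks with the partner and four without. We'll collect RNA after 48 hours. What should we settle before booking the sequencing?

Make sure your partner-free flasks really lack heterotrophs, which frequently accompany pour-plate colonies. Certain strains can be purified on filters; see whether yours is one.

Dilute to 125 cyanobacteria/mL and dry 10 µL spots completely onto a 0.2 µm polyethersulfone filter lying on helper agar (0.3% agarose, Pro99 seawater, 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 Henriciella/mL). Give sealed plates four to six weeks. Check plenty of colonies using marine broth and SYBR Green cytometry, repeating the plating for contaminated picks. Book sequencing once an expanded line tests clean.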